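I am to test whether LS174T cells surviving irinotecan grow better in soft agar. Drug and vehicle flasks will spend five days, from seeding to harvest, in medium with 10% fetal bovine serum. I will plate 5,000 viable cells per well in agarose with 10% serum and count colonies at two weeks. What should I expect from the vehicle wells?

The comparison rests on cells prepared for days before a standard test. Lean conditions during such a period can leave cells performing badly after plenty returns. In this line, five days in 3% serum nearly abolishes colony formation even in rich agar, making survivors look better by comparison.

That requires a spell of reduced serum, however, and my flasks never have one. My matched control is already a full-serum control.

I expect the vehicle wells to form colonies, and I will run the ordinary pair in triplicate. I will divide colonies by viable cells plated and report treated minus vehicle efficiency, whichever way it falls.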